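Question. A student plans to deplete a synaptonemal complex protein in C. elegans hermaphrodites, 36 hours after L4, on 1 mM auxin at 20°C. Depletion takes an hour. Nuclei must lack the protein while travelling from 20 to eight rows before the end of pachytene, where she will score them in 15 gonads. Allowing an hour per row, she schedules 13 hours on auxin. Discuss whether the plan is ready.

Model answer. The schedule assumes that a general conversion factor holds for a particular subset. Such factors preserve the properties of the cases that supplied them, and pull predictions toward those cases. In colloid science, scaling from long polymer chains badly underestimates the dose of short chains needed to clump coated beads, possibly because small coils sink into the coating.

The source here is nucleotide labelling, which averages movement from meiotic entry onward, while the subset is nuclei in later pachytene. These are known to move more slowly. After 12 hours without protein, the scored nuclei would have come from about row 16, and a requirement in the first half of mid-pachytene could be missed.

The exposure must therefore be lengthened. Speed falls from about 1.2 rows per hour on leaving the transition zone to 0.79 in mid-pachytene and 0.57 in late pachytene, which begins 12 rows from the end. Her path takes 8/0.79 + 4/0.57, or about 17 hours, making 18 with depletion. She should ideally verify each rate by photoconverting three rows of Dendra2-H2B nuclei in at least five gonads per region. Failing that, she should bracket the exposure with 15, 18 and 21 hours.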